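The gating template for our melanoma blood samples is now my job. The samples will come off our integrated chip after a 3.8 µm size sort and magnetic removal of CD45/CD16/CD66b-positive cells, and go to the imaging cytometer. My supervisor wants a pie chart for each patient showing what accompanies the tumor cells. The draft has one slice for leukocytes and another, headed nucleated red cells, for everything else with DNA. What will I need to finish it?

I should add a bare nucleus slice, defined as concanavalin A-positive and lineage-negative, and fill it before naming anything else that lacks markers. In melanoma blood sorted and depleted like ours, that is the biggest slice, around half of the background. Leukocytes come next, and erythroblasts are well behind the nuclei. The draft would hand all those nuclei to the red cell slice, because a DNA dye lights them up just as it does whole cells.

For the bench instructions, I'll specify concentrating the product 50-fold to about 100 µL, staining it and loading it with no more preparation. I need channels for DRAQ5, our tumor markers, concanavalin A, CD45/CD16, glycophorin A and CD41, plus brightfield.

My first gate will take everything that has DRAQ5 and lacks tumor markers. That is the whole pie. From it I'll draw the bare nuclei, requiring concanavalin A with none of the three lineage signals. Leukocytes get CD45/CD16, and erythroblasts have to show glycophorin A, each without the other three stains. Megakaryocytes follow the same rule with CD41, but I must look at the pictures too. I want continuous staining and a brightfield shape to match, since dots of CD41 mean attached platelets.

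Those four should fill more than 90% of the chart. Whatever is left stays unassigned, as I have no positive reason to call it erythroid or tumor.

My supervisor will ask where the nuclei come from. They may be big enough to sort with cells while lacking the antigens our beads need, or they may be released when cells break during or after the run. The panel counts them either way, so the template doesn't have to wait for an answer.

I'll order the missing stains today and rebuild the chart with five slices: bare nuclei, leukocytes, erythroblasts, megakaryocytes and unassigned.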